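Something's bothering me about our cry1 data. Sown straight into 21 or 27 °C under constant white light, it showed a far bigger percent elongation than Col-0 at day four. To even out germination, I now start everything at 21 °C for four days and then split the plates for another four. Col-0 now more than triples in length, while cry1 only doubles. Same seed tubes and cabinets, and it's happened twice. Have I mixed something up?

Probably not. The schedule alone can reverse the ranking. In moderate to bright constant light, CRY1 suppresses warm elongation in young seedlings, so Col-0 responds weakly and cry1 strongly. After four cool days, Col-0 can respond very strongly and overtake cry1 in percentage terms. Why is unresolved, but cry1 reaches the split already tall, and that early length counts in both final measurements, shrinking the ratio even if it gains as many millimetres as Col-0.

Look at the raw lengths first. If cry1 is clearly taller than Col-0 at 21 °C, a seed swap is unlikely, and I'd only genotype if it isn't. If warmth adds similar or greater length in cry1, the reversal is mostly down to the baseline. If it adds less, cry1 may be running out of growth, so it needn't mean CRY1 promotes warm signalling.

Next time, run both protocols side by side and scan the same seedlings on days four, six and eight. Growth after day four will show whether cry1 levels off early. Report millimetres alongside fold change, and test the genotype by temperature interaction. Keep the two schedules' data separate and the intensity fixed, since dim light can also reverse the ranking.

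To even out germination while keeping the early response, stratify for three or four days, give everything just 24 hours in the light at 21 °C, then split and measure four days later. That changes the schedule too, so check it against your original protocol first. Mark late germinators so you can exclude them consistently.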